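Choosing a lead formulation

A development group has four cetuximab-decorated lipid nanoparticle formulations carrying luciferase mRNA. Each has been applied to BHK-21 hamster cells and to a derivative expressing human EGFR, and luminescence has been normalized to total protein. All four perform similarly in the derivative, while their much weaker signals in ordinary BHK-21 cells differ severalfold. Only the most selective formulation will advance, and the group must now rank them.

A selectivity ranking here rests on the denominator. Dividing by the parental signal assumes that those cells offer cetuximab no target. Although the antibody does not recognize mouse EGFR, it probably recognizes the hamster ortholog. If that route contributes even 1% of the engineered signal, apparent selectivity cannot exceed about a hundredfold, however clean the particle.

Obtain the denominator by competition instead.

1. For each formulation, treat both lines with vehicle, particles alone, and particles with excess cetuximab.
2. Apply the competitor one hour ahead and maintain it, titrating from about 80 µg/mL to a plateau.
3. Subtract each line's vehicle reading to obtain U (unblocked) and B (blocked).
4. Rank by U/B in the engineered line. If B is undetectable, use the detection limit and report a lower bound.
5. Calculate parental U − B before describing any parental signal as nonspecific.

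Verify that an isotype antibody does not compete and that irrelevant-antibody particles read near B. Support for the hamster route is limited to one lineage and another kind of agent, so stain the parental cells and confirm by knockdown before asserting it.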